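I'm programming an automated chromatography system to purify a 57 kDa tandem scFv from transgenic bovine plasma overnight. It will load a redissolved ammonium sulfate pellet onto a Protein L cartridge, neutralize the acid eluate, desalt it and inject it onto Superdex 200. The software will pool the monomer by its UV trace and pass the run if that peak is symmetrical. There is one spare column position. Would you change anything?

Put a Protein G cartridge in the spare position, after desalting, and route its flow-through to the sizing column. Check that the valve collects during loading, because your Fc-free product is in the unbound stream while most bovine IgG stays on the cartridge.

You need this because tandem scFv captured from bovine plasma on Protein L carries bovine IgG, albumin–product complexes and kappa light chain, even though the resin's chart lists no binding to bovine immunoglobulin.

Prepare the feed with 50% saturated ammonium sulfate and redissolve it in phosphate-buffered saline. Program capture, acid elution, neutralization, desalting into that saline at pH 7.2, Protein G passage and finally Superdex 200, which gives monomer with little albumin. Product loss across Protein G isn't established, so save samples from both sides to measure recovery.

Change what a passing run means as well. A kappa species, about 50 kDa on nonreducing gels, elutes with the monomer, and a symmetrical UV peak can conceal it. Use the trace to choose fractions, and have the report identify the pool as monomer with kappa chain expected.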